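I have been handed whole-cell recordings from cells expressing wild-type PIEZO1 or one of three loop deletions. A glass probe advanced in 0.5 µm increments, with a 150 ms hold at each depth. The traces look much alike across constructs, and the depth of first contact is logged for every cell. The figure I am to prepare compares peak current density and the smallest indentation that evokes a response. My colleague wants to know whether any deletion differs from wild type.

The usual approach is to compare the poke responses directly, and its weak point is the decay. Cells relax during the hold, so channels probably deactivate as well as inactivate, and a mutant that inactivates poorly can pass for wild type. If I were judging inactivation, I would need pressure clamp on all three deletions, however ordinary they looked. Laboratories disagree on the extent of that problem, and I would check it by testing a known slow mutant both ways.

But this figure concerns peak density and threshold. Both are set around the time the probe moves in, and neither depends on explaining why the current later falls. Poking suits these questions, so the existing recordings will do.

I will subtract baseline, divide each peak by cell capacitance and compare constructs at matched depths beyond contact. For threshold, I will take the first depth whose response clears a fixed noise criterion. I will treat each cell as one observation, correct for three comparisons with wild type, and label the results as indentation-evoked amplitude and threshold.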